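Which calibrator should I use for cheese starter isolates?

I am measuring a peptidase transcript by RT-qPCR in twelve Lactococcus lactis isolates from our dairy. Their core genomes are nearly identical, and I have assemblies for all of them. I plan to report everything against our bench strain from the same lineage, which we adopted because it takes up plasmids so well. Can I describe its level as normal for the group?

Expression ratios like yours come from dividing every isolate by one strain, usually picked for convenience. Easy plasmid uptake can mean that it lacks a restriction-modification system, along with the methylation its relatives have.

Group B Streptococcus shows the consequence. Roughly 91% of its clonal CC17 lineage carries SagCOH1II, which obstructs transformation and increases nanR transcription through methylation. The laboratory favorite BM110 lacks the system, and its nanR level is as low as a deletion mutant's.

First, compare intact restriction-modification genes across your assemblies, including the bench strain. Confirm activity with an enzyme blocked by the relevant methylation, which should cut only noncarrier DNA. If all share the same active systems, this bias is absent.

Otherwise, look for the recognition motif just upstream of your peptidase gene. Set dilutions using a carrier and a noncarrier, keep both on every plate, and compare normalized expression by carriage, counting isolates as replicates.

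Your gene may go up, go down or, quite possibly, stay unchanged. Measure that before calling the bench strain normal.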